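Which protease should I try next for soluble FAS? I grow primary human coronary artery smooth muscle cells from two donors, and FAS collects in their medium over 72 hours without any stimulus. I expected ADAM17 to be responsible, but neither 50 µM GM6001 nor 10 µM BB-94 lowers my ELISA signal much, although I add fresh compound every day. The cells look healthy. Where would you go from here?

**Best answer:** Stay with ADAM17 until you have knocked it down. In this kind of culture, both compounds can spare most FAS release even when ADAM17 contributes substantially, and daily dosing does not protect you from that. Nobody knows why, and the evidence is too thin to rule out simple incomplete inhibition.

1. Prepare at least two independent lentiviral ADAM17 shRNAs, because siRNA may wear off. Your controls are non-targeting shRNA, empty vector and untransduced cells.
2. Start at one infectious unit per cell, using magnet-assisted transduction. Give the cells 48 hours, then 48 hours in puromycin, then 48 hours to recover. Try about 1.2 µg/ml puromycin, subject to a kill curve.
3. Collect in fresh medium for 72 hours. Blot for ADAM17 at both ends of that period, watching for nonspecific neighboring bands.
4. Run the ELISA, divide by cell number, and calculate the reduction as 1 − (knockdown ÷ non-targeting). Use both donors and at least three biological replicates. Surface or total FAS is no substitute, since neither has to rise when shedding falls.
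5. Alongside this, express TIMP-1, TIMP-2 and TIMP-3 from separate adenoviruses, with empty virus for comparison. An effect of TIMP-3 alone fits ADAM17, though TIMP-3 has other targets.
6. Titrate those viruses and assay caspase-3, because TIMP-3 can kill your cells in two to three days. Expect apoptosis around 600 infectious units per cell, and even at 300 if ADAM17 is depleted.

If both shRNAs lower soluble FAS, keep ADAM17 despite your drug results. That shows dependence, although it does not prove direct cleavage. Move on only if strong, confirmed depletion leaves release unchanged and the confidence interval excludes a meaningful drop, ideally with active TIMP-3 also doing nothing. Weak depletion or disagreement between shRNAs leaves the question open.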